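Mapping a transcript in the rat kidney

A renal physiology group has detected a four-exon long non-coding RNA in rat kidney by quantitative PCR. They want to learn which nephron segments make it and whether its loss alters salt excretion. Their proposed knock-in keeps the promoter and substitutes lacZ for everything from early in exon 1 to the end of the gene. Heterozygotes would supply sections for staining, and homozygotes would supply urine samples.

Complete removal and faithful reporting can compete. At mouse Hotair, a near-complete replacement produces the mutant phenotype but fails to report despite its retained promoter, while an exon 2 replacement reports correctly. This evidence concerns one mouse locus, so the risk in rats is unknown. For mapping, keep exon 1 and intron 1, and insert lacZ from exon 2 with its own start codon and Kozak consensus. Because the remaining RNA might function, also build the full deletion and compare phenotypes. Verify staining against in situ hybridization on wild-type kidney.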